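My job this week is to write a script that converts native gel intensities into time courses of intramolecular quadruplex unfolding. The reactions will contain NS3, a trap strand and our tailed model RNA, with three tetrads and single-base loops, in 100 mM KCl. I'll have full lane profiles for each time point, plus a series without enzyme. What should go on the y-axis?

The tempting one-liner is duplex / (duplex + intramolecular), but that assumes a single source of product. Our RNA also makes a slow, multistranded quadruplex that yields the same duplex. With NS3, that form dwindles and duplex climbs while the intramolecular band stays put. My one-liner would draw a convincing unfolding curve for a species showing no loss. Subtracting the control curve wouldn't save it, because the enzyme breaks up more slow material than trap does.

So the script needs to do the following:

1. Sum every RNA band in each lane, especially the slow ones.
2. Divide each band by that sum and plot all the fractions against time.
3. Compute loss as the intramolecular fraction at zero minus that at time t.
4. Plot this loss for NS3 beside the loss for trap alone.
5. Flag an additional source whenever duplex gain exceeds the loss consistently across replicates.

For a flat trace, the summary should read "no detectable net intramolecular unfolding." I'll put intramolecular loss on the main y-axis and make the time-zero lane a required input.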